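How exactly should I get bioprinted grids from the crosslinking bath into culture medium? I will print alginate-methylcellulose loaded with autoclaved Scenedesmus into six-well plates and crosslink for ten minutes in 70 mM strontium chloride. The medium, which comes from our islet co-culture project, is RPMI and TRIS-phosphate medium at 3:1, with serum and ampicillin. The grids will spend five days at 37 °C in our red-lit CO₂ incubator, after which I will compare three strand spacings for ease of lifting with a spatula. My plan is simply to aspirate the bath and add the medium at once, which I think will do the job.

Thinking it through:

What comes along if I don't rinse? Some strontium chloride stays on the plastic and inside the grid. If 100 to 200 µL carries into 3 mL of medium, I get roughly 2 to 4 mM strontium. RPMI is rich in phosphate and bicarbonate, so some strontium salt could precipitate. Would that spoil the comparison? I doubt it. A haze would matter for imaging, but the readout is whether a grid lifts on a spatula.

Could the medium soften the gel instead? Phosphate competes for crosslinking ions, and sodium slowly exchanges with them. But strontium binds alginate more tightly than calcium does, and ten minutes at 70 mM should set ordinary printed strands. Any EDTA from the algal trace elements is too dilute to do much. I expect some swelling over five days, with the grids still intact. Methylcellulose will partly leach out, as it normally does from this ink.

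Do the algae or the light change anything? The cells are autoclaved, so they won't photosynthesise, raise the pH or make oxygen bubbles. Their tolerance of strontium and 37 °C is irrelevant. I see no likely way for serum, Tris or ampicillin to break down the alginate here.

Could carryover favour one spacing? Tighter grids hold more bath in their pores. Still, I expect that effect to be small beside the difference in strand number and junctions.

I think your plan will very likely do the job. Aspirate the bath thoroughly at ten minutes, then add enough medium down the well wall to cover each grid straight away.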